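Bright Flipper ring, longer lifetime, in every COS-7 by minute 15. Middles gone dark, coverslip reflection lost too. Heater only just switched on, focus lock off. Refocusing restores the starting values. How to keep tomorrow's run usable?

This is thermal focus drift, so the fix is to warm up first and use focus lock. As the plane leaves the basal membrane, the middle goes dark and the cell's sides appear as a ring with a different lifetime. The lost reflection and recovery on refocusing confirm it.

1. Switch the heater on at least an hour ahead, or overnight for a full enclosure, with the objective and holder in place. Prewarm the medium and oil.
2. Clamp the dish and let it settle for 10 to 15 minutes.
3. Find the coverslip reflection, engage the lock and use the same basal membrane offset throughout.
4. Run a spare dish untreated for 20 minutes. Filled middles and steady lifetimes mean the system is ready.
5. Check the reflection after every addition or stage move, and keep additions at dish temperature.

If the lock won't hold, refocus on the reflection before each time point, or take three to five planes 0.5 µm apart and select the basal one afterwards. Drift that persists after warming up suggests a loose dish or a draught.

Today's ring frames should be excluded, since refitting can't recover the right plane. Even the early values deserve caution, because Flipper lifetime depends on temperature.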